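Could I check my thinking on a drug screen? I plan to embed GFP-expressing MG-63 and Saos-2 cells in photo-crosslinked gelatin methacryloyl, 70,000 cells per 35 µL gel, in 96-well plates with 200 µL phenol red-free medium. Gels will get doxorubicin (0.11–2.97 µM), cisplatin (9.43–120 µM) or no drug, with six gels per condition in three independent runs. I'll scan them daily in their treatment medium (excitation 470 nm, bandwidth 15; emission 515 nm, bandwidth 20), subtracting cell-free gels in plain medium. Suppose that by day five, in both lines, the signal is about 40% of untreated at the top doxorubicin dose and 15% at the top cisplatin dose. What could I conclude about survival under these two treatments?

The first thing I notice is that doxorubicin is fluorescent and absorbs well at 470 nm, and your plain-medium blanks won't subtract it. Could some of that 40% be drug? It would have to emit appreciably in your detection window, which runs from about 505 to 525 nm. Doxorubicin emits mainly around 560–600 nm, with very little below 530 nm. It is also a weak fluorophore, present at no more than 3 µM, against 70,000 GFP-expressing cells. Could it dim the signal instead? Its absorbance through the well would be roughly 0.02, which costs only a few percent of the excitation light. Neither effect should change your interpretation, so your blanks are reasonable for these settings.

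I would therefore take the result at face value. Both drugs substantially reduce the viable population in both lines. Using GFP as the measure of cell number, about 40% of the untreated population is present after five days in 2.97 µM doxorubicin, and about 15% in 120 µM cisplatin. Because untreated cells can keep dividing, those percentages combine killing with reduced growth. Your daily scans will help there, since a fall below a gel's own starting signal points to net cell loss.

If the three runs agree, cisplatin has the greater effect at the top doses tested. That dose is about forty times the doxorubicin concentration, though, so use the full dose–response curves to compare potency.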